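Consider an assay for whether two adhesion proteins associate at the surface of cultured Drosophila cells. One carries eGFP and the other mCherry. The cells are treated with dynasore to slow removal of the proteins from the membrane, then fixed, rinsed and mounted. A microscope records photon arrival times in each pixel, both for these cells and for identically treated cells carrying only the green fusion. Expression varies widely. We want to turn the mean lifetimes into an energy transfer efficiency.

First measure how much light the drug supplies. Carry cell-free, untransfected and donor-only samples through to mounting, with and without dynasore. Image both channels at the experimental settings and delay, and inspect the raw intensities. Dynasore is broadly fluorescent and can withstand fixation, permeabilisation, borohydride and rinsing, permeating the mountant.

To see why this matters, let a region yield C photons from the cell and B from the drug. The drug's share is f = B/(B + C), estimated as drug-dependent counts in untransfected cells over total counts in expressing cells. Averaging all arrival times gives

τobs ≈ (1 − f)τcell + fτdrug.

With eGFP near 2.0 ns and a contaminant near 0.7 ns, the apparent efficiency without any transfer is 1 − τobs/2.0 = 0.65f. Thus f = 0.15 imitates about 10% FRET.

Using a treated reference gives

Eapp = 1 − [(1 − f₁)τDA + f₁τdrug]/[(1 − f₂)τD + f₂τdrug],

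where τDA and f₁ belong to cells with acceptor, and τD and f₂ to cells without. The drug terms do not cancel, and expression and quenching make f₁ and f₂ differ. A biexponential fit may simply label the drug as bound donor.

We therefore recover E = 1 − τDA/τD only when the predicted bias is well below the expected effect. In that case, apply it with donor-only controls from the same plate row. Otherwise, switch to a genetic block or an inhibitor tested likewise. Washing or background fitting must recover the vehicle donor-only lifetime, and drug-dominated samples should be reported as unmeasurable.

Transfer also depolarises acceptor emission, which provides an independent check. Excite the donor with polarised light and compute r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp) from the parallel and perpendicular acceptor signals, with G balancing detection. Read its direction only: FRET lowers r, while immobilised dye can raise it. Finally, confirm that internalisation stopped.

The dynasore values rest on little evidence, so the blanks must establish what happens in fly cells.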